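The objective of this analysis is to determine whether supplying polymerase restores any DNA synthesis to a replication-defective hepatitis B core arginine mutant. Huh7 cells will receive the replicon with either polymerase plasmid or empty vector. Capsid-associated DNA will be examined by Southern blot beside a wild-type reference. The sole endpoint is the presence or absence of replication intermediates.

Use a polymerase dose that gives a clear signal. Generous dosing risks understating nuclear core when these mutants are scored for localization, but this study draws no conclusion about location.

Keep total transfected DNA equal, remove input plasmid by nuclease treatment, and load equal cell equivalents. Require a visible wild-type signal before reading the blot. We will declare rescue, even if partial, when intermediates reproducibly appear with polymerase and are absent from the empty vector lane.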